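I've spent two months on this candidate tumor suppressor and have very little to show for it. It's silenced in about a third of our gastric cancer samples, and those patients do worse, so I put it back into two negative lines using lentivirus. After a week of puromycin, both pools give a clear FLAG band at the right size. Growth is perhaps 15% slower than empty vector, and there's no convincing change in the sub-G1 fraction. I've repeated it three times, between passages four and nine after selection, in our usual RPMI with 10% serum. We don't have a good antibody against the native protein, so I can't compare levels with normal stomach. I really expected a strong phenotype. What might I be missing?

My best bet is that you've selected for cells that tolerate the gene. Sensitive cells could have died or arrested during the puromycin week, and a minority of expressers can give a clear FLAG band. I'd consider these causes in order.

1. The strong phenotype happened before you looked. Stain your pools for FLAG, since patchy or fading expression would support this. Then transduce afresh and follow counts, EdU and cleaved caspase-3 over days two to five without selection, including floating cells. The lasting fix is a doxycycline-inducible construct, selected while off. Try 10 to 1,000 ng/mL in tetracycline-free serum, with an induced empty vector control.

2. Plastic and 10% serum hide its function. Many suppressors mainly affect survival under stress, anchorage independence or invasion. Try 1% serum, colony formation from 500 to 1,000 cells per well of a six-well plate, soft agar for two to three weeks, and a transwell assay. Restoring p53 can kill cells in 3D Matrigel that it only arrests on plastic. That varies between systems and may not apply to your gene, so check by comparing cleaved caspase-3 in both formats, each against empty vector.

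3. The tag or construct impairs the protein. Check the sequence, isoform and localization, and compare an untagged version, especially if FLAG sits near a targeting signal. RT-qPCR against normal gastric mucosa gives a rough comparison of levels without an antibody.

4. These lines can no longer respond, because of a downstream defect. Check their mutations in the suspected pathway, and try knocking the gene out in an expressing line or gastric organoids.

5. The silencing is a passenger. Widespread promoter methylation is common in gastric cancer, so see whether the survival association holds after accounting for stage, EBV and microsatellite status.

Start with the FLAG stain and fresh transduction. If you have a GFP version, mix those cells equally with untransduced cells and track the ratio by flow for two to three weeks, alongside a GFP-only control. A real 15% reduction in growth rate compounds into an obvious loss. If the acute, stress and 3D assays are also unimpressive, I'd try one xenograft experiment before shelving it.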